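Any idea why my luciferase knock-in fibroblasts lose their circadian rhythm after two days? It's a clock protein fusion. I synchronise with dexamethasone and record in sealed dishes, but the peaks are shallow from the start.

My best bet is that the cells are poorly synchronised and then drift apart. Individual fibroblasts keep oscillating with different periods, so a weak initial reset flattens the dish average quickly. A good culture should give at least four or five cycles.

I'd consider these causes, in order:

- The reset is weak or the cells are still dividing. Grow them to full confluence, give 100 nM dexamethasone from a fresh aliquot for 30 to 120 minutes, then wash twice and add warm recording medium. If they keep dividing, reduce serum to 1 to 2%.
- The recording conditions are failing. Ordinary DMEM turns alkaline without CO2, and imperfect seals allow evaporation. Use phenol-red-free medium with 10 mM HEPES, about 0.35 g/L bicarbonate, serum or B-27, and 0.1 to 0.2 mM fresh luciferin. Put 2 to 3 mL in a 35 mm dish, seal with a greased coverslip, and hold steadily at 36 to 37°C.
- The signal is close to background, since knock-ins can be dim. Integrate for at least a minute every 10 minutes, and subtract a 24-hour running mean before judging amplitude.
- The clone or fusion has a weak clock. Compare independent clones, including a heterozygote, since the tag may alter the protein's turnover.

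The quickest test is to take flattened dishes on day three and add dexamethasone to one and luciferin alone to another, without changing the medium, which itself resets the clock. Returning peaks after dexamethasone indicate desynchrony, while a sustained rise after luciferin indicates limiting substrate. If neither helps, check pH, volume and cell survival.

On the next run, include a dish synchronised with 10 µM forskolin or two hours of 50% horse serum, in case your cells respond poorly to dexamethasone. If everything stays shallow, put a Bmal1 promoter luciferase reporter into the parental cells. A strong rhythm there points to your clone or fusion, while a weak one points to the parental line or recording setup.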